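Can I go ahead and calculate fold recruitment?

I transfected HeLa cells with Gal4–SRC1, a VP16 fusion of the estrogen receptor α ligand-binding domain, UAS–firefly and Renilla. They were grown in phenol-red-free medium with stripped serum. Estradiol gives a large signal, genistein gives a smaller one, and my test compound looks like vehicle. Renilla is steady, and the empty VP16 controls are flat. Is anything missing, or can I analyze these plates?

You can analyze them as they are. A missing component is a concern when this assay is used for FXR, and possibly other receptors that pair with RXR. There, leaving out an RXR plasmid can hide real recruitment even though Gal4 provides the DNA binding. Your receptor is estrogen receptor α, which works as a homodimer, so you have no reason to supply RXR.

Divide firefly by Renilla in every well. Then divide the mean ratio for each treatment by the mean vehicle ratio from the same transfection mix. Calculate this separately for each independent transfection, and report the average fold change with its uncertainty. Show the empty VP16 results alongside.

Your estradiol and genistein responses indicate that the system detects both strong and weaker agonists, and steady Renilla argues against gross toxicity. The ordinary reading therefore holds: your compound caused no detectable SRC1 recruitment at the concentration tested. A concentration series would extend that conclusion, and testing it together with estradiol would show whether it acts as an antagonist.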